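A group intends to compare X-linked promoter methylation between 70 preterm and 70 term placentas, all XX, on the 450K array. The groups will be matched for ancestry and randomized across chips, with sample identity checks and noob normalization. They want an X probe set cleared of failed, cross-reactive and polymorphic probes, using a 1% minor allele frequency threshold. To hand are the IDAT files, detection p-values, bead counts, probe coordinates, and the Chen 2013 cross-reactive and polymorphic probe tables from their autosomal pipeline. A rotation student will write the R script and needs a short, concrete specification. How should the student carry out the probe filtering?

Suppose the script runs cleanly and you find a few X promoters that differ with prematurity. A variant at the CpG or extension base could give just that picture, since allele counts can differ by chance between groups of 70 even after ancestry matching. So could a probe that also binds an autosome. Sex composition cannot explain it, because every placenta is XX, and randomization makes chip effects unlikely. If you instead find nothing, surviving polymorphic probes could have added enough variance to hide differences at those sites.

Either reading depends on the exclusion tables actually covering X, and yours come from an autosomal pipeline, where missing X entries would never have been noticed. The polymorphism table is the larger risk, because X variants are often called and distributed separately. If it lacks them, the student's join will remove nothing, raise no error and return a set that looks clean. I can't tell whether your copy has that gap, but it is easy to use variant annotation that includes X.

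Have the student start from the noob-normalized data, apply mapToGenome in minfi and keep the chrX probes, roughly 11,000. Mark a measurement as failed when its detection p-value exceeds 0.01 or its bead count is below three. Drop probes failing in more than 5% of samples, meaning eight or more of the 140, and set the remaining failed beta values to missing. Then, in place of the Chen polymorphic table, run dropLociWithSnps with snps set to CpG and SBE and maf set to 0.01, which uses the array annotation package's variant data.

Before removing cross-reactive probes, the script should match that table's IDs to your coordinates and count those targeting X. Hundreds would be plausible, and in that case it should drop them. If there are none or only a handful, the student should treat the copy as incomplete and substitute a full genome-wide 450K cross-reactivity list. The script should finish by saving the retained IDs and the number of X probes removed at each step.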